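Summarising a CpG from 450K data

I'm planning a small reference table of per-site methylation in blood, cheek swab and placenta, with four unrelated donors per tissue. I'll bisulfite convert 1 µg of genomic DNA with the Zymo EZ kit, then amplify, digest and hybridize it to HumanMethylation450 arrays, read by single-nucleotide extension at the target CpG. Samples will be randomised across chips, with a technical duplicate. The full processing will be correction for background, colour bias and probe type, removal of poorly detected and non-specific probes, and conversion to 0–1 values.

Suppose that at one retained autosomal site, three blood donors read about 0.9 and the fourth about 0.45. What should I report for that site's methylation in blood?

My first instinct is to average the four values to about 0.79, but I want to check what the array assumes. Its probes were designed against a reference genome, and it infers methylation from whether a base reads as C or T after bisulfite treatment. That relies on every chromosome having a CpG there to begin with. Unrelated people don't always meet that condition, because methylated CpGs are mutation hotspots and often carry inherited C-to-T variants.

An inherited T looks exactly like a converted, unmethylated C. If one donor has one intact allele methylated at 0.9 and one allele that has lost the CpG, I expect about 0.45, which is just what was seen. The probe could still be bright and map uniquely, so neither listed filter would remove it, and a technical duplicate would reproduce the value. Such variants affect a minority of probes overall, but this exact halving in one person makes one a strong suspect.

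Could it be a true epigenetic difference? Different blood cell proportions would need a strongly lineage-specific site and a very unusual blood count to shift it by 0.45, so I find that less likely. Silencing methylation on one intact allele, perhaps through a nearby variant, is possible, and the array alone can't distinguish it from loss of the CpG.

I would report about 0.9 from three donors, and list the fourth separately as 0.45, probably heterozygous for a variant that destroys the CpG. I wouldn't report 0.79 or describe the site as variably methylated yet. I'd check both CpG bases and the probe's extension position against dbSNP or gnomAD, then sequence that donor's unconverted DNA. If a variant is confirmed, I'd mark the site as genotype-dependent or drop it, and screen the whole table the same way. If the sequence is intact, I'd confirm the 0.45 by bisulfite sequencing and retain it as real variation.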